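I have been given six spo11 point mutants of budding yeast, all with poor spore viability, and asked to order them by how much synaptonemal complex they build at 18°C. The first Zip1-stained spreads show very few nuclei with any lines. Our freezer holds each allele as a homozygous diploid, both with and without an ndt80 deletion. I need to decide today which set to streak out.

I'll streak the NDT80 set. A long ndt80 arrest can take a severe allele from rare partial synapsis to some complex in nearly every nucleus, probably because weak Spo11 keeps cutting. Other alleles barely improve, so even identical arrests could scramble my order.

Instead, I'll run a time course for each strain at 18°C and harvest at its prophase peak. Costaining for Red1 will match the stages. Among at least 100 Red1-positive nuclei, I'll report the fraction with two or more Zip1 lines. If those nuclei are scarce, I'll scan more slides.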